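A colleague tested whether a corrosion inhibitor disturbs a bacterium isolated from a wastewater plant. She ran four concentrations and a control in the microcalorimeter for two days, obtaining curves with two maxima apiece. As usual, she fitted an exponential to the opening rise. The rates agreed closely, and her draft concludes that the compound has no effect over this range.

The conclusion is premature. Her fit ignores the second metabolic phase, and offsetting changes in maximal rate and nutrient affinity could leave the opening rise intact. She should replot power P against accumulated heat H and fit each phase separately with P = r0·H·(H0 − H)/(H0 − H + Hf), where H0 is the heat at nutrient exhaustion. She should then compare maximal rate r0 and half-saturation constant Hf with the same phase of the control. A larger Hf indicates weaker apparent affinity. A reproducible shift in either parameter, in either phase, counts as an effect.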